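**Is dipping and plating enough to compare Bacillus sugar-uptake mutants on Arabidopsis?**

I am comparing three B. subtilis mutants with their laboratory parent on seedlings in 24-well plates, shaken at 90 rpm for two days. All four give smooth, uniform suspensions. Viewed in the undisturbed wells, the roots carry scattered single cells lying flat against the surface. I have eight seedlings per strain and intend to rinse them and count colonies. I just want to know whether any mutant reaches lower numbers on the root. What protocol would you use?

**Accepted answer**

Rinse every root in exactly the same way. With sparse cells on the root and plenty in the liquid, uneven carryover of medium is your main avoidable error. With that controlled, ordinary plating answers your question.

Plating becomes misleading when some strains form flocs and wrap the root in deep biofilm that a rinse strips away. Those strains get undercounted, so people photograph the losses and also test passage from a colonized plant to a sterile one. You looked before disturbing anything and saw only single cells, with no aggregates in any strain. There is no such layer to lose, so you can skip the second assay.

1. Start all wells at the same cell density with seedlings of similar size, and mix up the strains' positions on the plates. Include a few uninoculated seedlings to check sterility.
2. After 48 hours, dip each seedling slowly twice, using fresh medium each time.
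3. Remove the shoot and measure the root in millimeters.
4. Put the root in 1 mL of saline with glass sand and vortex for five minutes. Look at a drop to confirm that the cells are separate, because a Bacillus chain gives only one colony.
5. Plate a tenfold dilution series and count plates with well-separated colonies.
6. Work out colony-forming units per millimeter as (colonies × dilution factor × 1 mL) ÷ (mL spread × root length).
7. Log-transform the values and compare each mutant with the parent, for example with Dunnett's test. The seedling is your replicate, so average any duplicate plates first.

Report each difference with its confidence interval. A mutant that falls clearly below the parent is a poorer root colonizer under these conditions.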